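Waves pass down a nematode's body as it crawls, and on top of them come the bends that steer it. When the waves grow, steering tends to subside. Add up all the bending and you may find little change, although both movements have altered. Totals are blind to such exchanges between their components.

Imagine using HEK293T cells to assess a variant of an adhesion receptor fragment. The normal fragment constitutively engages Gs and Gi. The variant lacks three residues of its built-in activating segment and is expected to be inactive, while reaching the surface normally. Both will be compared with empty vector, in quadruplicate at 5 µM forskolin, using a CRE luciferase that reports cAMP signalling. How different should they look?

The comparison rests on a single output fed by two opposed activities, and when those are near balance, losing both hardly changes the result. Gs, which raises cAMP, and Gi, which lowers it, are the waves and the steering, and luminescence is total bending. The normal fragment may thus look just like a dead variant, and essential residues could be judged dispensable.

The worm's movements can be separated by computation, but these pathways need extra experiments. A dual-coupled receptor can raise, lower or fail to move the reporter according to how hard forskolin is driving cAMP production, so a flat response excludes neither activity, even far from saturation. Titrate both constructs at 0, 5 and 50 µM. Gs is easiest to see at the bottom of that range and Gi at the top. Then compare them with Gi blocked by pertussis toxin at submaximal forskolin, and again in Gαs/olf knockout cells. The normal fragment should stimulate in the first test and suppress in the second, while a truly inactive variant should follow matched vector in both.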